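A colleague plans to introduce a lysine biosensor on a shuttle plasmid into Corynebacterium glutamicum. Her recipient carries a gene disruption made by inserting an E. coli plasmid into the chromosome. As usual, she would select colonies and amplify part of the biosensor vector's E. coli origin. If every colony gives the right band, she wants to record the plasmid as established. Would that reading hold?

Colony PCR copies matching DNA from anywhere in the cell, chromosome included, so her reading would be premature. Some Bacillus subtilis hosts built by plasmid integration retain E. coli vector sequence, and her strain's history raises the same risk.

She should test the untransformed recipient and replace any primers that amplify it. She should also compare the two plasmid maps, since shared DNA might allow integration and resistance without free plasmid. If they overlap, she should record success only after uncut and digested minipreps show free plasmid matching the original biosensor vector.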